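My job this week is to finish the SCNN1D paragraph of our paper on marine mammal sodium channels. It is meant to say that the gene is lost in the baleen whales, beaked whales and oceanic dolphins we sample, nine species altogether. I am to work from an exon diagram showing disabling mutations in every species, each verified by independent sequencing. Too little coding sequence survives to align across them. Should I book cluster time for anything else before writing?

My first thought is that this is one statement covering several families, and such statements sometimes need taking apart. If I were labelling all these animals as a single RELAX test group, the program would give them one selection intensity, K. That number can point the wrong way for part of a clade. It does so for this very gene in pinnipeds, where overall intensification hides relaxation in true seals. In that situation I would test each family against a fixed outside reference before naming a direction.

But where does our claim come from? Each of the nine species has its own verified evidence of a broken gene. Nothing has been fitted across them, and a dolphin's sequence has no influence on the call for a beaked whale. There is no pooled K for a family to disagree with.

Would selection tests add support anyway? I would have to force the fragments into a codon alignment, and I could not trust estimates built on it. Even with a good alignment, RELAX would address the strength of selection. A pseudogene can give no significant signal, and an expressed gene can be relaxed. The mutations answer our question directly.

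So the work is straightforward. First, I will turn the diagram into a table with a row for each species, giving the type and position of its mutations. Second, I will link every row to its sequencing confirmation. Third, I will explain in the methods that loss was assigned from these mutations and that the remnants were too degraded for codon models. Finally, I will make sure the paragraph refers to the species we sampled.

I won't book the cluster. I will write that SCNN1D is lost in all nine and pass the draft on.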